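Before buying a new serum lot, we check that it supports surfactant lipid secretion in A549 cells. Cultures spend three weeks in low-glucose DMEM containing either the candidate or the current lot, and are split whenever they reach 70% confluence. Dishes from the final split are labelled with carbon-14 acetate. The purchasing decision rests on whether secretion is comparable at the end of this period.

Three weeks of culture becomes a problem when A549 cells spend it unpassaged. They then lose secretory output and begin dying, probably from crowding, even while looking differentiated. These cells are split before confluence throughout, so they never become an aged monolayer. Keep the full adaptation period and make the ordinary comparison.

1. At the final split, plate both groups at 200,000 cells per 90 mm dish, so that density cannot masquerade as a serum effect.
2. Five days later, supply 0.5 µCi/mL carbon-14 acetate in serum-free medium for 48 hours. Equal labelling periods make the counts comparable.
3. Collect the medium and extract its lipids before counting, which separates them from unused acetate.
4. Multiply lipid counts per millilitre by medium volume and divide by cell protein, because the lots may support different amounts of growth.
5. Run the routine viability stain on unlabelled dishes, since a toxic lot could cause lipid leakage.
6. Apply the laboratory's normal acceptance limits across independent replicates. A reproducible difference can be attributed to the serum.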